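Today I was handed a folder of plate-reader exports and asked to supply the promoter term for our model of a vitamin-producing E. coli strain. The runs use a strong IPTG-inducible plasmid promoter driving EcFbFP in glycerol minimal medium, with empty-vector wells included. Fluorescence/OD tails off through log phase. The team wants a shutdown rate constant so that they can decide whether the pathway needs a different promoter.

I could fit an exponential this afternoon, but whose decay would it describe? EcFbFP at high expression on minimal glycerol can lose signal while the promoter carries on unchanged. It is partly degraded, and it possibly outruns its flavin supply. If I build that into the model, we might replace a perfectly good promoter.

What I need above all is an independent reference. I'll request an iLOV version as our working reporter and a YFP version to judge it by, with everything else identical. PpFbFP shares the weakness, and a degradation tag wouldn't rescue the current construct. I'll grow the old and new strains in our glycerol medium across 0.01 to 10 mM IPTG, aerated for YFP's sake.

For the flavin proteins, I'll set excitation to 450 nm and emission to 495 nm. My variable c will be fluorescence/OD less the empty-vector value, a substantial correction for something as dim as iLOV.

Next I'll pick each well's linear region of ln(OD), probably near OD 0.4 to 0.8, and fit μ. Differences will flag burden, but matching rates won't vindicate EcFbFP. In that region I'll fit s, the slope of ln(c) over time, and calculate net production as c(μ + s). So s was never a shutdown constant anyway. Zero means steady state, −μ means nothing is being added on balance, and below −μ something besides growth removes signal.

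The model gets a shutdown term only if YFP shows the decline too. Failing that, I'll blot three exponential-phase samples at equal biomass. Less protein would suggest degradation or slower synthesis, and the same amount would suggest incomplete flavin loading. I'll take parameters only from a reporter that agrees with YFP.

I can't borrow a correction factor, since the drift is known from one strain and promoter over about one doubling. If the model extends to anaerobic production, I'll also have to verify iLOV against transcript levels. For now, I'll ask the team to postpone the redesign.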